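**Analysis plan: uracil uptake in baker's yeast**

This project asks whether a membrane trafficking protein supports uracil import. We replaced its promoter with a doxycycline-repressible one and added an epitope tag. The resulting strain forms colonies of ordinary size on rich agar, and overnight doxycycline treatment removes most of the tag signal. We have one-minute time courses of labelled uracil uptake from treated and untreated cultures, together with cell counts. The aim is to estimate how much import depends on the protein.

We will first compare both cultures' absolute uptake with that of the unmodified parent, running all strains together, with and without doxycycline, at the same growth phase. A replacement promoter or tag can reduce function before any repression, even when colonies look healthy. Dividing treated by untreated uptake would cancel that loss.

From initial rates per cell, we will obtain the baseline ratio, B, as untreated engineered yeast over untreated parent. The repression ratio, W, will be treated over untreated engineered yeast. If the parent is indifferent to doxycycline, B × W gives the fraction of normal import remaining. Each estimate will carry a confidence interval.

A value of B close to one permits the ordinary treated-versus-untreated analysis. Low B with W close to one will be reported as an impaired strain in which repression had no further detectable effect. We will then seek the cause with independent transformants, a tag-only strain and an antibody to the native protein. Any flat response will be followed by a deletion, inducible if necessary, and a check of paralogue expression before we call the protein dispensable.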